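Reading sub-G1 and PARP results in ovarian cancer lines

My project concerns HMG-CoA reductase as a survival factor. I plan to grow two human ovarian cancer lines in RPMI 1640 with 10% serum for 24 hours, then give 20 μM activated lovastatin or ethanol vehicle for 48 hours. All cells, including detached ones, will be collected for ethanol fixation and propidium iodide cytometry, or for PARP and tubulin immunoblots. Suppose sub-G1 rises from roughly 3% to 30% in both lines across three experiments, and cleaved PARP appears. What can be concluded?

Sub-G1 events can include necrotic debris, and one cell can yield several fragments, so 30% is only an approximate measure of death. Here, however, PARP cleavage to its roughly 89-kDa fragment independently indicates caspase activity, and collecting detached cells keeps the dying population in both assays. Debris is an unlikely explanation for a reproducible tenfold rise accompanied by that cleavage.

You can conclude that 20 μM lovastatin induces apoptosis in both lines within 48 hours. This supports a survival role for HMG-CoA reductase, the activated drug's established target. Mevalonate rescue is the natural next experiment to confirm that assignment, followed by geranylgeranyl pyrophosphate add-back to test whether lost prenylation is responsible.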